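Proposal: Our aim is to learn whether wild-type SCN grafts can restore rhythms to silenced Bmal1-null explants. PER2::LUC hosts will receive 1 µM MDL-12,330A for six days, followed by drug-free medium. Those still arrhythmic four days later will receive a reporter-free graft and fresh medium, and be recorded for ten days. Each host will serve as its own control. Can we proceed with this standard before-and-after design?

Review: The design takes silence after drug removal as a stable starting state, and then delivers the treatment together with another change of medium. A network-generated rhythm that has been held down for days can fail to return at first, yet return when the removal procedure is repeated. Whether that reflects clearance of residue or a fresh stimulus is unknown. Either way, anything added at that moment gets the credit.

Here the graft arrives with the hosts' second washout. Many would probably resume cycling without it, so you would overestimate rescue and might claim it where there was none.

The plan is not ready. Bmal1-null explants usually stay arrhythmic after one washout of this inhibitor and restart after the next, unlike wild types, which recover straight away. The evidence is qualitative, but it bears directly on your design. After the four days, move all hosts, ungrafted, into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Record for at least a week, looking for repeated peaks without requiring a 24-hour period. Expect few hosts to remain silent. Only those should be checked for viability and divided between graft and sham groups, with identical medium changes.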